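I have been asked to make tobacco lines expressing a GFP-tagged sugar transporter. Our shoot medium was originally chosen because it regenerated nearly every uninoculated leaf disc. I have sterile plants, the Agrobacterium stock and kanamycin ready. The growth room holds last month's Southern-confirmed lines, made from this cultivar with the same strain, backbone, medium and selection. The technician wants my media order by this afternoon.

I will order the usual medium and transform as normal. A recipe chosen on uninoculated discs can fail once cells are infected and under selection, leaving fluorescent callus without shoots. That would send me to compare different auxins at closely spaced doses on inoculated tissue. But last month's confirmed lines came through this very procedure, so I know it regenerates transformed cells, and a hormone screen would only use up leaves. I will size the batch from our usual yield, include uninoculated selection controls and confirm the new plants.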